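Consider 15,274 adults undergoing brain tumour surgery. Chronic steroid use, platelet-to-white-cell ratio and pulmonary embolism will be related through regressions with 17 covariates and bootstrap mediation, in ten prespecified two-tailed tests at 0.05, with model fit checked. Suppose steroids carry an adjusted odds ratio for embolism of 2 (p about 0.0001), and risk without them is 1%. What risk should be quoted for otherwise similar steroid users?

We start with what the model measures, which is the odds of a recorded embolism in steroid users relative to non-users with the same covariates. A 1% risk is odds of 1 to 99. Doubling gives 2 to 99, which converts back to 2 in 101, or 1.98%. Odds ratios exaggerate risk ratios for common outcomes, but here the gap is negligible.

What would we see if there were no association at all? Ten tests at 0.05 would give half a false positive on average, and about a 40% chance of at least one if they were independent. That would matter for a p-value of 0.03. Ours is about 0.0001, which becomes 0.001 after Bonferroni correction. We would need around 500 tests to bring it to the threshold, so multiplicity does not explain this result.

What else could give the same signal? Steroid users may have more oedema, poorer mobility or more chest imaging than our covariates capture. To explain the whole association, an unmeasured factor would need roughly three- to fourfold links with both steroid use and embolism after adjustment. A smaller contribution is plausible, and it limits claims about what stopping steroids would achieve. However, we are quoting the risk seen in users, which does not require steroids to be the cause.

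We can also recover the approximate precision. That p-value corresponds to a z of about 3.9, so the standard error of the log odds ratio is about 0.18 and the 95% interval is roughly 1.4 to 2.8.

We should quote about 2%, or 20 per 1,000 otherwise similar steroid users against 10 per 1,000 non-users. That is one extra embolism per 100 patients, with users' risk roughly between 1.4% and 2.8% if we take the baseline as fixed.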